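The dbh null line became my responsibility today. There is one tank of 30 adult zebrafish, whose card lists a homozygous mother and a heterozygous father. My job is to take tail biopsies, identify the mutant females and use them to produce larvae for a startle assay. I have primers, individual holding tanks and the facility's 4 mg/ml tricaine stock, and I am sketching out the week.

The anesthetic bath matters most. Half of this tank should be dbh−/−, and those adults look normal yet often die after the routine 0.16 mg/ml. They survive 0.08 mg/ml, so that is my concentration for all 30 from the outset. For 250 ml of buffered bath, I need 5 ml of stock and 245 ml of system water.

I will take them singly and expect slower induction. Once a fish loses balance and ignores a gentle pinch, with its gill covers beating regularly, I will clip it and return it to fresh water. Any fish that stays responsive recovers unclipped while I ask the veterinarian. I must not top up the bath, because intermediate doses are not known to be safe.

The half dose is one laboratory's working value, so I will check everyone that evening and the next morning, and log recovery and deaths by genotype.

The mutant females could also die during or soon after spawning. I will keep spares, pair them gently with heterozygous males and look in on them afterward.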